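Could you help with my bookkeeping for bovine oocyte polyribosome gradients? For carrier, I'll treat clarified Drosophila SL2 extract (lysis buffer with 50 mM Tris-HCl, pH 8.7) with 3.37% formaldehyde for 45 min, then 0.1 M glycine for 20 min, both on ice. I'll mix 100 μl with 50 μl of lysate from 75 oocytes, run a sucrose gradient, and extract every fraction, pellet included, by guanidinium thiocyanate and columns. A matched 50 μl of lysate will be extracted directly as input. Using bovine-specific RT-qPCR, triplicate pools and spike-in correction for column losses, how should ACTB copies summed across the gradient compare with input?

If the gradient merely redistributed RNA, the summed fractions would approach the input, less modest handling losses. That requires the bovine RNA to stay as extractable as it is in the input, so the first thing to check is whether the carrier still contains active fixative.

Formaldehyde at 3.37% is about 1.1 M, against only 0.1 M glycine and 0.05 M Tris. Even allowing two formaldehyde molecules per amine, these consume roughly 0.3 M. Extract proteins take up some more, but are unlikely to close the gap. No step removes the remainder, so mixing 100 μl of carrier with 50 μl of lysate leaves roughly 0.5 M, or about 1.5% formaldehyde. That is an ordinary fixing concentration. Cold slows the reaction, but the carrier itself is fixed on ice in 45 minutes, and exposure continues through loading until the particles sediment clear of the sample layer.

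Bovine ACTB mRNA will therefore become cross-linked to ribosomes and other bound proteins. Guanidinium does not break these covalent links, so much of that RNA will be lost during purification, while adducts on the recovered RNA will impede reverse transcription. Collecting the pellet does not rescue it. A spike added at extraction escapes fixation and will report normal column recovery, and the input never meets formaldehyde at all.

The summed ACTB copies should thus fall well below input, plausibly severalfold or more, although the exact deficit needs measuring. The profile may also be distorted, because protein-rich complexes are likely to be lost preferentially. The remedy is to remove free formaldehyde before mixing, by desalting the carrier or pelleting it through sucrose and resuspending it in fresh buffer. Directly extracting lysate incubated with buffer, the present carrier or cleaned carrier would confirm recovery before committing to gradients.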